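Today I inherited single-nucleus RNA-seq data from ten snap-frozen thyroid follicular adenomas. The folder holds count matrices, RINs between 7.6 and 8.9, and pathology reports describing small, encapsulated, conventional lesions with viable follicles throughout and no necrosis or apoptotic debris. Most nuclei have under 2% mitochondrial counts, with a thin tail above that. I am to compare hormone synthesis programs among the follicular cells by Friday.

The standard first move is to drop nuclei above about 5% mitochondrial counts. Nuclei have no mitochondria, so a high share ordinarily means attached cytoplasm or ambient RNA.

Would that cost me anything real? It could in a tumor that was dying before surgery, such as an anaplastic carcinoma, where such profiles may include much of the malignant compartment. That would call for a loose ceiling and tissue evidence. But these reports describe viable tissue throughout, without necrosis or apoptotic debris. I have no dying region to preserve, and a thin tail fits ordinary carryover. The usual cutoff is right.

I will correct ambient RNA, remove doublets and start with floors of 500 UMIs and 300 genes, adjusting them to each library. Then I will compute 100 × mitochondrial UMIs / total UMIs, discard nuclei above 5% and record the losses per sample. After SCTransform, I will look at the unintegrated clusters, identify the follicular cells and compare their hormone synthesis genes across the adenomas.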